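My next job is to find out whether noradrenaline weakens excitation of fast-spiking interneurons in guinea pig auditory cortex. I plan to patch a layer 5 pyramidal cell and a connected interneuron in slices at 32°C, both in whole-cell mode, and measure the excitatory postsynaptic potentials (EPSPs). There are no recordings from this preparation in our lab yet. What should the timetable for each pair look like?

Ordinarily I would take five minutes of baseline and add the drug, but that credits noradrenaline with anything the synapse does by itself. In rat somatosensory slices at room temperature, layer 5A pyramidal EPSPs in fast-spiking interneurons almost double over 20–30 untreated minutes. The patched pyramidal cell releases more transmitter, and the paired-pulse ratio, second EPSP over first, drops. Layer 2/3 pairs there generally hold steady, so I can't assume either behaviour for warm guinea pig slices. A similar climb in mine could cancel out real inhibition.

I'll therefore begin with about five drug-free pairs, followed for 50 minutes from pyramidal break-in. Each gets two spikes at 10 Hz every 10 seconds, starting promptly, and I'll discard any whose access resistance shifts by over 15%. I'll plot amplitude and compare size, failures and ratio between the opening and closing ten minutes.

If those pairs are flat, I'll keep the short baseline. If they climb, I'll take initial properties early, apply noradrenaline after they level off, and compare drug and vehicle at identical times with identical stimulation.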